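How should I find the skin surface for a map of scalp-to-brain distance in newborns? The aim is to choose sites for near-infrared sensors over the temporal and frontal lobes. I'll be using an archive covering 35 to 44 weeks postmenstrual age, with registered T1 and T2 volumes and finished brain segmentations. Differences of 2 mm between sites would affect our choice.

You have two pictures of one interface, and your answer depends on its position at particular spots. Pooling pictures sounds prudent, but where one is murky it can bend the fitted outline locally while hardly showing in a whole-surface average.

For newborn skin the murky picture is T2, which is probably why it can harm a tool such as Betsurf. With both images supplied, around a twentieth of the surface may be off by 2 mm or more, even though the mean error is only about half a millimetre. That could reverse your ranking of sites.

So leave T2 out of this step, because it can substantially worsen the outer scalp throughout your age range. Discard scans with cropped scalp, or an outline distorted by motion or swelling. Apply an automatic Otsu threshold to T1, fill the mask in all three planes, and measure from its boundary. This rivals T1-only Betsurf for mean accuracy and has much smaller worst-case errors. They can still reach several millimetres, so check both methods against about a dozen tracings, looking at the 95th percentile and maximum as well as your candidate sites.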